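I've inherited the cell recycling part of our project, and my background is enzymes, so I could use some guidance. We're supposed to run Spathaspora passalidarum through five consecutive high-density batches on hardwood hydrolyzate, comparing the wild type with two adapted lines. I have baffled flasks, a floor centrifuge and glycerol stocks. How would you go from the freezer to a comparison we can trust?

Run three independent recycling series per strain, each from its own colony, giving nine flasks in parallel. Streak the stocks on YPD for two days at 30 °C, grow overnight starters in yeast extract, peptone and xylose, then expand in baffled flasks. Allow about 200 mL of seed per series and harvest while xylose remains.

Freeze enough of one hydrolyzate lot for everything, about 4 L. Supplement portions identically, adjust to pH 5.5 to 6.0 and filter sterilize. Calibrate OD against dry weight for each strain, then start at 10 g/L dry cells in 50 mL per 125 mL flask, at 30 °C and 100 to 150 rpm. Plain flasks are better here because excess oxygen costs ethanol, so with baffles, start near 90 rpm.

Use a pilot batch to fix the cycle time at the point when the fastest strain nearly finishes xylose, diluting the hydrolyzate if all three stall. After each cycle, spin in sterile bottles at 3,000 × g for five minutes and promptly resuspend the whole pellet, unwashed, in fresh medium.

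Measure sugars, ethanol and xylitol four or five times per batch, including just after resuspension, since pellets carry liquid over. Check biomass, pH, viable counts and contamination every cycle. Compare yield and both volumetric and specific rates across cycles, treating each series as one replicate.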